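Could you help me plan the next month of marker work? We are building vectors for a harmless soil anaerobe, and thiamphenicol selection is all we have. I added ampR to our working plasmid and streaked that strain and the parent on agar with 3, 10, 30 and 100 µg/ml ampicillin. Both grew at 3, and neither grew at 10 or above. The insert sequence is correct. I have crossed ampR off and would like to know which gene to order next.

The usual approach is to titrate a gene's namesake drug on agar and drop the gene if it gives no advantage, but that tests only one combination of gene, drug and medium. The same gene may work with a related drug or in broth. In *Eubacterium limosum*, ampR can fail on ampicillin plates yet select on carbenicillin at around 20–25 µg/ml, doses that your series jumps over. Before ordering anything, do the following.

1. Make sure ampR has a strong promoter, and maintain the plasmid with thiamphenicol.
2. Add carbenicillin alongside ampicillin. This is the most important change.
3. Titrate each drug separately at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since doses do not carry over between them. Put the marked strain and parent on opposite halves of plates containing only the test drug.
4. Record the lowest dose that fully inhibits the parent and the highest that supports the marked strain. These bound your selection window, which may be less than twofold wide. If both stop at the same step, subdivide the interval below it.
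5. Repeat both series in broth. You may need one drug or dose for isolating colonies and another for maintaining cultures.
6. Plate fresh transformants within the window beside a no-DNA control, and confirm that the colonies carry the plasmid. Heavy inocula can exaggerate resistance.
7. Give each drug and medium its own verdict. For now, write "no selection on ampicillin agar at the doses tried; carbenicillin and broth untested."

If ampR still fails, try another resistance gene against the same drugs. The *E. limosum* guidance rests on largely qualitative evidence from one strain, and carbenicillin will not always do better, so let your own titration set the dose.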